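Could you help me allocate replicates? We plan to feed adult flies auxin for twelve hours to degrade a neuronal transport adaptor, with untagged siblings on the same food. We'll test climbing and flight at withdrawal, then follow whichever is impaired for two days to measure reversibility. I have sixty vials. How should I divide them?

Auxin toxicity is the usual concern, but your siblings will reveal that. I would question letting one early measurement decide what gets followed.

A function several steps from a protein can carry on without it, possibly on supplies already delivered. Meanwhile, withdrawing a degrader doesn't replace what it destroyed. If either behaviour outlasts your twelve hours, you would drop it as unaffected just before it failed, and might report complete reversal.

In worms depleted of kinesin-1, behaviours fail hours apart, and one can worsen after washout while another recovers. That is only a suspicion in flies, so spend your first vials checking it. Score climbing and flight under continuous auxin from about 1 to 24 hours, staggering starts so that ages match. Measure how quickly the adaptor returns after your pulse, and count all the time it stays low as depletion. Then divide the remaining vials among withdrawal, 24 hours and 48 hours, each with age-matched controls, and test both behaviours every time.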